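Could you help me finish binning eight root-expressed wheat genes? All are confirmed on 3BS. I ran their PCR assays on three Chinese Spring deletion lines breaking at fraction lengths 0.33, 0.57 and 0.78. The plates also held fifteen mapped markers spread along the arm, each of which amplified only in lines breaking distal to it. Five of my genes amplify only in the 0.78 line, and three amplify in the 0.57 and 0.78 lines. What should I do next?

The usual rule reads a band as proximal to the breakpoint, and it fails if a line retains supposedly deleted sequence, as 1AL6 does on another chromosome. That shows up as markers present in a shorter arm but missing from a longer one. Your fifteen mapped markers drop out in breakpoint order, as do your genes, so go ahead with ordinary scoring.

1. Assign the five genes found only in the longest arm to 3BS 0.57–0.78.
2. Assign the other three to 3BS 0.33–0.57.
3. Report the bins with your score table. You need no extra lines.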